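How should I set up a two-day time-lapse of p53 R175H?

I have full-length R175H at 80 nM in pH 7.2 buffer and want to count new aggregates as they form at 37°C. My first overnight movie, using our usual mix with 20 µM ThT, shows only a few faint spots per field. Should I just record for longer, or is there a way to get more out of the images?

First, cut the ThT to 1 µM. You have 250 dye molecules per protein molecule, and ThT can inhibit dilute p53 assembly at half your concentration, possibly by binding the assembling species. A longer movie could just document an inhibited reaction. At 1 µM, you can expect visible particles with little disturbance.

There is no established safe maximum or correction factor, so verify this with your mutant. Grow parallel 80 nM samples containing 0, 0.5, 1, 5 and 10 µM ThT. When they finish, top them all up to 10 µM, keeping volumes equal, and image promptly. Dye matters far less once aggregates have formed, and equal staining stops extra brightness from masking inhibition. Use the lowest dose you can follow live whose counts, areas and intensities agree with the sample grown without ThT.

For faint spots, average about 50 frames of 50 ms and locate particles with a bandpass filter. Then sum (I − B)/B over each particle, where I is pixel intensity and B is background. Finally, pilot for up to 72 hours before settling on two days.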